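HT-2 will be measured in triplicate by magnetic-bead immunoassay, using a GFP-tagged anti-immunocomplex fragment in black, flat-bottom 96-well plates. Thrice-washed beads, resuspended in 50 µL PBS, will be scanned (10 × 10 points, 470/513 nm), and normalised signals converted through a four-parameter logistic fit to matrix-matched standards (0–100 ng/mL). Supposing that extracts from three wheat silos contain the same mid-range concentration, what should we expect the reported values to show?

Let's start with whether the scan sees enough of each well. A well is about 6.4 mm across, so ten points per side puts readings roughly 0.6 mm apart, comparable to an optical spot of around a millimetre. With a typical load of perhaps a hundred thousand beads or more, we average over a great many particles. To distort the calibration, beads would have to gather in tiny clumps or at the unscanned rim, and do so differently between wells. That is unlikely after resuspension.

Next we can compare settling with reading time. Our 50 µL makes a layer about 1.6 mm deep, and beads sinking at roughly 0.5 to 3 µm per second will settle in ten minutes to an hour. They may therefore settle during the read, but onto a flat bottom that the scan covers, in standards and samples alike.

Could anything saturate? At about 424 g/mol, 100 ng/mL HT-2 is roughly 240 nM, so the top standards may well fill the capture sites. The logistic fit accommodates that plateau, and samples in the middle of the working curve sit where precision is best. Since the fragment recognises the antibody with HT-2 bound, signal rises with concentration, while washing and matrix matching deal with most of the wheat background.

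We should therefore expect all three silos to report approximately the same concentration, close to the true extract value, with small differences consistent with the scatter among triplicates.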